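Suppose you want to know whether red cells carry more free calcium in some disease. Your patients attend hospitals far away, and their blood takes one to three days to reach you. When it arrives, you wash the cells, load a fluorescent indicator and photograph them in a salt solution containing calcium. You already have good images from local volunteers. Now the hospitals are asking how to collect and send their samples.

Tell them to fill citrate-phosphate-dextrose-adenine tubes, called CPDA, to the mark, chill them promptly and ship at 4°C without freezing.

That may sound backward, since citrate binds calcium and cold slows the pumps. Why not use heparin at room temperature? Because warm cells burn through their glucose, lose ATP and turn leaky. Put them in your calcium solution and they glow too brightly. Warm EDTA fails too. Chelation itself barely moves the fresh baseline, so fuel and intact membranes appear to be what count. Either cold or CPDA holds the signal for about three days, and using both gives you a backup.

Have healthy blood travel in every box. Wash and load with glucose and calcium present, and read at a fixed time after any transient overload has settled. Check hemolysis too, since your abnormal cells may burst first.

The evidence is limited and laboratories disagree, so test this yourselves. Measure patient and control blood fresh, then daily through three days of mock transport. Divide by each donor's fresh value, and accept only drift well below your expected effect.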